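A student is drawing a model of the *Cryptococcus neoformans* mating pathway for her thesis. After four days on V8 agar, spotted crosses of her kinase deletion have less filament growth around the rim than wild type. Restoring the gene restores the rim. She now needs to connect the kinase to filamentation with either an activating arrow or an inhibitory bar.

**Do her data justify the arrow?** No. Losing a repressor can bring filaments by about 8 hours but leave a sparse rim later. Complementation cannot settle direction.

**What should she measure?** She should spread diluted, count-matched crosses on thin V8 slides and compare interior filaments per microcolony at roughly 8, 18 and 44 hours.

**Which symbol follows?** Earlier, more numerous mutant filaments support the bar, while later, fewer ones support the arrow. Laboratories differ on this reversal, so she should check that overexpression does the opposite.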